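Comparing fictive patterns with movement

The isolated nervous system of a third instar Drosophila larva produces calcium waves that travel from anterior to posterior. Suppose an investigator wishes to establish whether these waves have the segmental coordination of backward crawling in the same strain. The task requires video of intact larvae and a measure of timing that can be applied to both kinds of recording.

Obtain the behavioural record by tying a single filament of dental floss around the thorax. Simply waiting is inefficient, because free larvae devote under 1% of their time to reversing and rarely exceed two waves. Tied larvae make runs, with reported lengths of three to ten waves. Confirm beforehand, on roughly ten animals of the strain, that tying yields at least three consecutive waves and that crawling recovers after release.

Place each tied larva on 0.8% agarose, invert the dish and wait 30 s. Record 1–2 min at 30 frames per second, then mark denticle bands A1–A8 by hand. The gaps between them describe contractions in A1–A7, leaving the thorax unmeasured. For both contraction and calcium traces, take phase from multitaper coherence with A7 at the dominant frequency.

A cycle lasts about 2 s in the animal and 6 s in isolation, so delays in seconds disagree roughly threefold. Abdominal phases nevertheless show no detectable difference, at about a tenth of a cycle per segment. Identify the behaviour as induced, and base the validation on fractions of a cycle.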